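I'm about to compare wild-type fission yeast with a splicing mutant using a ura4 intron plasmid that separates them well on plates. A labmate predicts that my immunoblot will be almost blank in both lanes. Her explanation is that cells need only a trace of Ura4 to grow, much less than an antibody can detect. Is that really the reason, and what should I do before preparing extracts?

Her explanation is possible, but it has not been demonstrated. The observation itself is sound: a weak reporter can distinguish strains on plates while giving little spliced product even in wild type. An intermediate reporter lets both grow and shows the protein difference more clearly. You can choose a construct without knowing why.

To see whether yours will serve, prepare an extra extract from wild type carrying an efficiently spliced reporter. Run serial dilutions of it beside your two strains.

If your wild-type band is clear and the mutant band is weaker, keep your plasmid. If both are clear and equal, look for another cause of the growth difference. If both stay faint after you load more, change to an intermediate reporter. You can find one by testing a graded series of distances between branchpoint and 3′ splice site in both strains.

If you would rather skip the trial blot, keep the weak construct for plates and go straight to an intermediate one for immunoblots, starting any RT–PCR with it too.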